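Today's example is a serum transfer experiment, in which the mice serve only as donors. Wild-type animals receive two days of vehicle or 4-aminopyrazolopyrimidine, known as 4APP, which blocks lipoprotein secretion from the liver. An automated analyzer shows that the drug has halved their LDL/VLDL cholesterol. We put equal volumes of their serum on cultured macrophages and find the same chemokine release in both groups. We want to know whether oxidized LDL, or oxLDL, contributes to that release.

Start by asking how much oxLDL went into each well. Relative to vehicle, it is roughly the LDL concentration multiplied by the oxidation per unit of LDL. Those donors went on oxidizing whatever LDL they had, and when 4APP halves the pool, oxidation per unit can nearly double. Half times two is one. Your two sets of wells may have received the same dose, and the analyzer tells you only that the drug acted.

So bleed some pilot donors, and immediately protect an analytical portion with EDTA and antioxidants, keeping it apart from the culture serum. Run equal plasma volumes in immunoassays for oxidized phospholipid, using the E06 antibody, and for apolipoprotein B, or apoB. Put native and oxidized LDL standards on the plate.

Now comes the step that matters most. You may call a sample depleted only if its oxLDL per milliliter falls past a cutoff based on assay precision and the spread among vehicle donors. Report E06/apoB separately, since that describes each particle and can climb while the total stands still.

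Next, verify the answer. Isolate LDL by gel filtration, pooling if you must, measure lipid hydroperoxides or 8-isoprostane at matched protein concentrations, and do our multiplication.

If the total has held, you need to reduce oxidation too. Donors lacking the oxidase Nox2 have less oxLDL, though still some. Give each genotype its own drug and vehicle groups, because the knockout has other effects. Should the macrophage response then drop, add back oxidized or native LDL at equal apoB. Only the oxidized form should restore it. Test every native batch, as LDL oxidizes during preparation and storage.

The evidence for this cancellation is thin and partly indirect, covers brief dosing in C57BL/6 mice, and leaves the cause unknown. Measure it again for longer courses, hyperlipidemic donors, or drugs that speed LDL clearance.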